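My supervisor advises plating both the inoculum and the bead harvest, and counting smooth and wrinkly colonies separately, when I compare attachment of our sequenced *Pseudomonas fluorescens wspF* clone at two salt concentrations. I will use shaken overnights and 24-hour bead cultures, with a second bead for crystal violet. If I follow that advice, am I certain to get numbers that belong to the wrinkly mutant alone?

No. Plating detects mixing, but it neither prevents it nor corrects the stain. Such cultures can give approximately a third smooth colonies, an estimate based on informal observation of one clone without an initial purity count.

Start with a bead vortexed into a volume V. Spreading a volume v of a D-fold dilution samples a fraction v/(DV) of the suspension. Each viable cell or clump in that fraction makes one colony. With W wrinkly and S smooth colonies, it follows that:

Wrinkly colony-forming units per bead = WDV/v

Total colony-forming units per bead = (W + S)DV/v

Calling the total "mutant" thus overstates the wrinkly count by a factor of (W + S)/W. Dropping V gives inoculum concentrations, which show whether smooth cells were detectable going in.

Crystal violet sums cells and matrix from both types, and colony shares are not biomass shares, so multiplying by W/(W + S) is invalid.

Report both counts at both stages, label the stain as total biomass, and compare salt concentrations by wrinkly units per bead.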